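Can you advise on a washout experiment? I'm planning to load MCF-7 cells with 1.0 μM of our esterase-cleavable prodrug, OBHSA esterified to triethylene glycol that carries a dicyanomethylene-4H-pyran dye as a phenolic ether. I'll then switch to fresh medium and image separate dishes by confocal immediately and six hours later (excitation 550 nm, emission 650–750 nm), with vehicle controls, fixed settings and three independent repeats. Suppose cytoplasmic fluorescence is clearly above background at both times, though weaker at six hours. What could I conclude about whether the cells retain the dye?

The fluorescence comes from the dicyanomethylene-4H-pyran chromophore, which is joined to the glycol through an ether. Esterases cut the ester at the other end of the linker, releasing OBHSA while leaving the dye attached to the glycol. Because the phenolic oxygen stays capped, cleavage should not switch the dye on or off, and your images will detect both intact prodrug and the dye-bearing fragment.

The main thing to weigh is whether something other than dye could give the six-hour signal, or whether imaging itself could cause the decline. Cellular autofluorescence is low at 650–750 nm, and your vehicle controls measure it directly. Using separate dishes means that the six-hour cells have not been bleached by the first imaging session, and fixed settings make the two times comparable. Neither possibility explains your result.

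You could therefore conclude that the cells retain some of the dye in their cytoplasm for at least six hours after washout. The weaker signal is consistent with partial loss, most likely through efflux, although metabolism or movement into surroundings where the dye is dimmer could contribute. Cell division would dilute it only slightly over that interval.

Report the background-subtracted six-hour intensity as a percentage of the initial intensity for each repeat, and describe it as retained dye fluorescence. That conclusion holds whether or not the ester has been cut, since both forms carry the dye.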